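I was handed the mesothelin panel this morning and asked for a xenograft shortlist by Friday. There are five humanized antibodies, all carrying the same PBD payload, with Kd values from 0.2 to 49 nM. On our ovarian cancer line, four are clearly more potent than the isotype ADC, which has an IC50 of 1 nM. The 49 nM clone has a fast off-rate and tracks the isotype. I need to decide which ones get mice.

A viability assay can reveal targeting only if the antibody engages antigen before background killing takes over. At the isotype IC50, my weakest clone's occupancy is C/(C + Kd) = 1/50, or 2%, ignoring avidity. I therefore cannot fail it on these plates. It might even lead in vivo, where tighter clones tend to get caught around vessels and cleared through the target.

My shortlist will include every good-quality conjugate that internalizes and retains specific cell binding, titrated to about 1 µM.

The real selection needs low doses and time. I will match drug loading, dose equimolar amounts alongside the isotype ADC, and descend about threefold until the groups split. Tumor measurements must continue for six to seven weeks to catch rebound. I also want human IgG staining at 24–72 hours and at least three weeks of serum levels, because clearance differences can emerge late.

Durable low-dose control and tolerability will decide. Support for moderate affinity rests on few antibodies, so these mice must tell me whether it applies to mesothelin.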